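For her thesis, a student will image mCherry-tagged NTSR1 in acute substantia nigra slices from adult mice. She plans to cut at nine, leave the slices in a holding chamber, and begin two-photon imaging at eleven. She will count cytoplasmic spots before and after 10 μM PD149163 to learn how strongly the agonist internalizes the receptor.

**1. What could weaken her result before eleven?**

Cutting probably releases neurotensin, which raises baseline spots and leaves fewer surface receptors available to respond.

**2. What should she change?**

She should recover and hold slices in the reversible antagonist SR48692 at 1 μM, switching to drug-free ACSF only for baseline imaging and stimulation. The benefit is unquantified, so she should also try unprotected slices.

**3. Won't leftover antagonist block the experiment?**

No, 10 μM PD149163 still drives clear internalization, although onset times and responses to low doses could be distorted.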